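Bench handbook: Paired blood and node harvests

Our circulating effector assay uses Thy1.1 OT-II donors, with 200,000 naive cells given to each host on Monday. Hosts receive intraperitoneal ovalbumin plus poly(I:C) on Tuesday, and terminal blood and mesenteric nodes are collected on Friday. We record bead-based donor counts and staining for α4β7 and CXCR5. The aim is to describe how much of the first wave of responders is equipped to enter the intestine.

1. Add hosts given 5,000 and 50,000 cells, using the same immunization mixture. Transfers of 50,000 to 200,000 push up the nodal α4β7+ share on day 3, even though competition for priming would suggest a drop.
2. Compare Friday's phenotypes in nodes. The smallest transfer leaves only around a hundred donor cells per gram of blood, too few for phenotyping.
3. Harvest matching groups on day 5. The doses converge by then, so both days are needed to see the distortion and its end.
4. Calculate high-dose minus low-dose percentages for each marker and day. Attach confidence intervals, because noisy data can resemble convergence. CXCR5+ frequency is not expected to move detectably.
5. Weigh the blood and, where counts allow, divide each subset's donor cells per gram by its donor count in nodes. This checks for altered exit, though survival and tissue entry contribute too. Expect comparable ratios.
6. Retain the 5,000-cell node group whenever early blood work requires a large transfer, and report the phenotype as dose-dependent. Otherwise, readers will overestimate early gut homing.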